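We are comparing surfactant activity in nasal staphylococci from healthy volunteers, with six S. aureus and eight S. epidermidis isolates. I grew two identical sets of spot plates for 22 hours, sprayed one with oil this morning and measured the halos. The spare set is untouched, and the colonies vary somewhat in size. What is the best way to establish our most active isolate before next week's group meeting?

Use the spare plates now to measure how well each colony's extract spreads as a drop. Collect every colony into its own 500 µL of sterile water and vortex for 10 seconds. Since sizes vary, I would equalize the suspensions by optical density. Deposit 20 µL on flat Parafilm, wait one minute, then photograph and measure across the drop. Treat water and 1% SDS identically, and score (sample − water) / (SDS − water).

This matters because your two species make different phenol-soluble modulins. Halos reward those that move readily over agar, apparently at the expense of poorly soluble ones, so the halo winner may not have the strongest extract. The drop bypasses that movement.

Should the leading extracts plateau, separate them with twofold dilutions. Repeat both assays until you have three independent cultures of all fourteen, since there is too little evidence to predict which will change places.

At the meeting, name the leader for extractable activity and the leader for surface reach. Describe neither measurement as peptide concentration.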